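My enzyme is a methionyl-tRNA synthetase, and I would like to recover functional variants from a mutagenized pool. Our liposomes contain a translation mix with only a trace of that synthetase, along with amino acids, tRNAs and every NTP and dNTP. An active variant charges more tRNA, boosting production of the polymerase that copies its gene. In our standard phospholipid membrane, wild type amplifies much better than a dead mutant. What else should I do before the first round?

A quick verdict that this enzyme needs a tighter membrane would misidentify its useful product. The methionine ends up covalently attached to tRNA, a macromolecule that an intact liposome retains. Free amino acids and nucleotides are already provided to every compartment.

The concern applies when replication depends on a free nucleotide made by the selected enzyme. Such products can reach neighboring liposomes even though they are charged. In that setting, about 30 mol% cholesterol and a mixing test of separately loaded populations are the right starting point. Your charged tRNA stays with the gene responsible for it, so continue with the standard membrane.

Do the routine pilot by combining wild-type and dead templates, encapsulating them at low occupancy, and adding DNase to the outer solution. Use specific qPCR to find each template's fold amplification, E^(Ct_start − Ct_end), with E being the per-cycle factor. The wild-type value divided by the mutant value is your enrichment per round. Lower the DNA input if shared compartments appear to be limiting it, and then start the pool.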